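The job of the dye QUMA-1 is to show where RNA has folded into four-stranded structures, and in human cells it does so. Put it on fixed malaria parasites, though, and much of the fluorescence comes from DNA. You find out by digesting each nucleic acid separately.

Microbiologists have a related difficulty when they search stool for a pathway that modifies bile acids. In people with a shortened bowel, several of its genes are found almost regardless of activity, probably because other bacteria have similar ones. A more discriminating gene serves better. In each field, unfamiliar material supplies another source of a trusted signal.

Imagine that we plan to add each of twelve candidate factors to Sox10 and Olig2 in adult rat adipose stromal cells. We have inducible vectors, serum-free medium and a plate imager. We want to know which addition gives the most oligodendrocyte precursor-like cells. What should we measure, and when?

You will reach for markers learned from the brain, so ask what else could supply them here. Untreated stromal cells already have detectable MBP, MOG, CNPase and O1. Demanding several of these would help as little as collecting several unspecific genes. O4 looks better because it starts negative, but Sox10 alone induces it, along with proliferation, without full conversion. Those cells are our glowing DNA, and would make inadequate mixtures look successful.

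Our discriminating marker, known only from observation, is myelin-associated glycoprotein, or MAG. The starting cells lack it, and it appears much earlier than normal development would suggest. Still, allow three to four weeks for the first conversions, and fix plates at four and six. Set your threshold with vector-only wells. Then count cells that have MAG, a small soma and branching processes, divide by intact nuclei, and rank each mixture against Sox10 alone and Sox10 with Olig2.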